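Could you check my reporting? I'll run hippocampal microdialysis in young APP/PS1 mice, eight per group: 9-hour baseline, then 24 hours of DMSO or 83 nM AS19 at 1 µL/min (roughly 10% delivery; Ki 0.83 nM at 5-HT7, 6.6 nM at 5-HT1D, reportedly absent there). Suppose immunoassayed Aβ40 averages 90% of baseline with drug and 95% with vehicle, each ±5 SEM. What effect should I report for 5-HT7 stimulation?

Let's start with what reaches the tissue. Ten percent of 83 nM gives us roughly 8 nM near the probe, ten times the 5-HT7 Ki, for about 91% occupancy. Delivery is only estimated, so we should bracket it. At 3% we get about 75% occupancy, and at 30% about 97%. Concentration falls with distance, but the probe also samples amyloid-β mainly from nearby tissue.

Could we be hitting something else? At 8 nM we would occupy about 55% of 5-HT1D receptors, which would matter if they were present, but they are reportedly absent there. Even complete equilibration caps us at 83 nM, which leaves little room for much weaker targets. To conceal a real 5-HT7 effect, another target would also have to push amyloid-β the opposite way by nearly the same amount. Nothing here suggests that coincidence.

Now we can check supply and timing. We perfuse 83 fmol per minute and deliver roughly 8, or about 12 pmol over the day. Local receptors amount to perhaps tens of femtomoles, so they will not exhaust the supply. Interstitial amyloid-β turns over in roughly one to two hours, so 24 hours leaves ample time for a change to appear. Receptors might desensitise, but that is part of the response to sustained agonist, and an early transient would show in the time course.

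We therefore compare drug with vehicle: 90 − 95 gives −5 percentage points. The standard error of that difference is √(25 + 25), or about 7.1, and with 14 degrees of freedom the 95% confidence interval runs from about −20 to +10. We should report no detectable effect of 5-HT7 stimulation with AS19 on Aβ40 under these conditions, giving that estimate and interval (p ≈ 0.5). The data argue against a reduction much beyond 20%, but cannot exclude a modest one.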